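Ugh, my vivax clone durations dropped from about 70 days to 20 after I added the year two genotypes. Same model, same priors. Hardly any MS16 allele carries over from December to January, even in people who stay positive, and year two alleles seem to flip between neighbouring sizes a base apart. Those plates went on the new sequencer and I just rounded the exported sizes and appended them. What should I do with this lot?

This is almost certainly a sizing artefact, so set the 20 days aside and rebin year two. Sequencers can size the same fragment a few bases apart, which breaks clones at January, and rounding splits one allele at 250.4 and 250.6 into two.

1. Plot the unrounded sizes separately for each machine. For MS16, expect clusters about three bases apart, shifted between years.
2. Check whether the size standard, dye, polymer or analysis settings changed too.
3. Rerun 20 to 30 year one samples spanning the size range on the new machine, reamplifying if needed. Regress old sizes on new, since the offset can vary with length. Aligning histograms alone could leave you a whole repeat out.
4. Correct the sizes and call both years with one set of bins centred on the clusters, about a base either side. Do this for every marker.
5. Inspect traces that still flip. Double peaks a base apart suggest incomplete A addition, so call the same peak consistently and use a 30 minute final extension in future.
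6. Confirm that December to January carryover resembles other months, then refit.

If you can't rerun old samples, estimate the offset from people positive across the changeover, or rebin and fit each year separately, censoring at the boundary. From now on, put two reference samples on every plate.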